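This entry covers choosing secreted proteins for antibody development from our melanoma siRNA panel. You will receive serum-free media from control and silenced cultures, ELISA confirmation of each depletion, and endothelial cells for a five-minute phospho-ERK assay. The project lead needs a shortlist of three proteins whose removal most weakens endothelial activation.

Most people would first rank the knockdowns using neat media. That can discard good targets, because residual ligand and overlapping factors may hold ERK at its maximum.

1. Dilute control medium serially until the signal falls, to locate the plateau's edge.
2. Fix a strength just below that edge and well above background, so losses can register. Already submaximal medium can stay neat.
3. Bring every sample to that strength with serum-free medium before ranking, so comparisons are fair.
4. Record the dilution and any neat results on the shortlist, because rankings may depend on dose.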